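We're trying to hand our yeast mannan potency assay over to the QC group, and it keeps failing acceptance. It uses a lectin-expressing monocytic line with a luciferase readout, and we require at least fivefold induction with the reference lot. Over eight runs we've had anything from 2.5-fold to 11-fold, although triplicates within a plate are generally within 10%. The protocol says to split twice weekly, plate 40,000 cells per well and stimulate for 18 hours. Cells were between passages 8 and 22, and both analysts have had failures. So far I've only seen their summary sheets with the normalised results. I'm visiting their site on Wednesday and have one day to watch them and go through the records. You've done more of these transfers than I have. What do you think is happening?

My best bet is the condition of the cells on assay day, particularly their density at harvest. "Split twice weekly" allows anything from log-phase to overgrown cultures. Tight triplicates and failures with both analysts point to something that changes between runs.

Ask now for raw luminescence, culture logs and reagent lots for all eight runs. First check whether failures have high blanks or low stimulated signals, which normalising hides. Then work through these causes:

1. Culture history varies. Plot both raw signals against harvest density, days since splitting, viability and passage. If density or timing tracks failure, specify seeding at around 300,000 cells/mL two days beforehand and harvesting below a million, adjusted to match your own successful cultures. If passage does, tighten that limit.
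2. The cells are already activated. High blanks suggest handling stress, a serum change, endotoxin or mycoplasma. Test the cultures and reserve one qualified serum lot. If blanks stay high and the lectin is dectin-2, especially with extra FcRγ, it may be recognising the cells' own glycans. Check by growing a test culture for 48 hours in 25 mM mannose, which should compete with those glycans and lower the blank, alongside a 25 mM galactose control, which should not.
3. Reference preparation varies. Suspect this if the mannan response falls while an unrelated agonist, such as TNF, works normally. Use single-use aliquots and specify mixing and any coating step.
4. Detection varies. Blanks near instrument background make the ratio unstable, and cold or ageing substrate lowers the signal. Standardise plates, reader settings, reagent temperature and read time, and keep blanks away from bright wells.

On Wednesday, watch both analysts harvest, count and dilute without coaching, and ask what happens to the cells over weekends. Since stimulation takes 18 hours, have them set up a plate on Tuesday for you to see read. Ideally, it would compare log-phase and dense cultures, each with current and fresh reference plus the unrelated agonist. Spend the afternoon on the records.

Confirm any fix over about three runs per analyst before reconsidering the fivefold limit. If it still varies, qualify a bank of thaw-and-use cells frozen at one passage, which is often the easiest arrangement for QC anyway.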